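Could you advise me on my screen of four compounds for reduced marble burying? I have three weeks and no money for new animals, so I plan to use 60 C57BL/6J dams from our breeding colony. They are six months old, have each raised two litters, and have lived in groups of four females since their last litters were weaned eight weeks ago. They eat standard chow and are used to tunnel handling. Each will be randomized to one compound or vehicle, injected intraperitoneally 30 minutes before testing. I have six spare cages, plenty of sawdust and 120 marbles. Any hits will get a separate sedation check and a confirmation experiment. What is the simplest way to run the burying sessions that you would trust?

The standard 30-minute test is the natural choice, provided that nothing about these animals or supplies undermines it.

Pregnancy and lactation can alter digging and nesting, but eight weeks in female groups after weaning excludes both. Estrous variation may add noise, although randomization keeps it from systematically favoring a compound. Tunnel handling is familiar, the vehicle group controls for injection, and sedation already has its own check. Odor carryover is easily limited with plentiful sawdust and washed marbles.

Is there any remaining reason for these mice to bury too little for a reduction to show? None appears in their history. They are adults of a strain that digs readily, with no pups and no recent pregnancy, and the vehicle group will document their baseline as part of the screen.

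The supplies also fit. There are 60 ÷ 5 = 12 mice per treatment and 120 ÷ 6 = 20 marbles per cage. Twelve rounds of five cages, each containing every treatment, would take three days at four rounds a day.

The plan is therefore one standard session per mouse, in a quiet room at a consistent time of day. Level 5 cm of fresh sawdust and lay out 20 clean marbles in a four-by-five grid. Stagger injections so that each mouse enters 30 minutes after dosing, and leave her alone under a lid for 30 minutes. Remove her by tunnel, have a blinded scorer count marbles at least two-thirds covered, and compare each compound with vehicle using Dunnett's test.

This should detect large reductions with good confidence, although twelve mice per group could miss modest ones.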